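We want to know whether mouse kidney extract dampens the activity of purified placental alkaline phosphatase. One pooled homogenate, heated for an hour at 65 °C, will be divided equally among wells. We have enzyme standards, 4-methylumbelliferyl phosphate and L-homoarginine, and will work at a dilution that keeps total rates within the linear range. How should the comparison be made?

The sample contains an activity that is supposedly disabled, and disabling treatments often leave enough behind to inflate a reading. Indeed, mouse kidney can retain high phosphatase activity despite heat and homoarginine, which in promoter mapping is easily misread as reporter expression.

That error requires crediting the total signal to the reporter. Here we need only the increase per unit of added enzyme. Every extract well contains the same amount of one pool, so surviving activity raises them all equally, changing the intercept but not the slope.

Ordinary standard addition therefore serves. Add the same series of enzyme amounts to extract and to buffer, plot rate against amount added, and compare slopes. A shallower slope in extract indicates dampening.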